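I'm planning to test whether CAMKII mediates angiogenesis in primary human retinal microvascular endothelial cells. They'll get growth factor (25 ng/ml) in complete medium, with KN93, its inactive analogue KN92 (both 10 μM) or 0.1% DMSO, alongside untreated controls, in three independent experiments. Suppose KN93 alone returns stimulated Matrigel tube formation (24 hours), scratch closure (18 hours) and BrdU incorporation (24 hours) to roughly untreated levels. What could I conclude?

You could conclude that the growth factor's angiogenic effects in these cells are KN93-sensitive, which is good pharmacological evidence that CAMKII contributes. I'm taking your result to mean that the KN92 and DMSO wells kept their full response.

My first thought is whether KN93 could be acting through something else, since it also blocks some potassium and calcium channels. But KN92 shares much of that activity, and you have it at the same concentration. If those shared effects, or general toxicity of the chemical scaffold, were responsible, KN92 should have suppressed the response too. The solvent is covered by your 0.1% DMSO group. The readouts also settle around untreated levels, whereas substantial cell killing would tend to push them lower.

Then I wonder whether the three assays are all reporting one effect on cell division. Reduced proliferation could contribute to slower scratch closure, but over 18 hours closure is usually mostly migration, and Matrigel networks form mainly by cells rearranging. So agreement across the assays, in three independent experiments, does point to a broader effect on angiogenic behaviour.

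I'd write that KN93, but not its inactive analogue, blocked growth factor-induced tube formation, scratch closure and DNA synthesis, supporting a role for CAMKII in retinal endothelial angiogenesis in vitro. Because KN93 works by interfering with calmodulin-dependent activation, knockdown would be the natural next step to establish the kinase's requirement and identify the isoform.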